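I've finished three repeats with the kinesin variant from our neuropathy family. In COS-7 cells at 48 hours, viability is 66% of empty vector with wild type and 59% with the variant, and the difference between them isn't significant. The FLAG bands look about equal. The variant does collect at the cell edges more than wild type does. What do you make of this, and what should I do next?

My best bet is that overexpression toxicity is masking any difference, since wild type alone costs a third of your signal. The edge accumulation is the better lead. It suggests lost autoinhibition, with the motor running to microtubule plus ends, although impaired cargo binding or recycling could look similar.

Next, titrate both plasmids down tenfold, keeping total DNA constant with empty vector, and image at 18 to 24 hours. Score edge to cell body intensity blind, in cells with matched FLAG brightness. Include a known uninhibited mutant if available, and count cells with a death dye to separate killing from slower growth. If wild type stays toxic, an abundant COS-7 paralog might be adding to its activity. If you find one, compare vector, wild type and variant with and without its knockdown.

If the accumulation persists, test for increased microtubule landing in a single-molecule assay. Either way, follow up with cargo transport in neurons, because COS-7 survival can miss an axonal defect.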